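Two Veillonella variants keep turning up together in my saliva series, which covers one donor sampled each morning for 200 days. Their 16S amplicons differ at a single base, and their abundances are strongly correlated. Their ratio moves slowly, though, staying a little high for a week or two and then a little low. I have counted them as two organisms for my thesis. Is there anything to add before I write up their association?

You still need evidence that there are two organisms to associate. Suppose one strain carries three copies of the first variant and one of the second, while another carries two of each. As those strains change in abundance, the ratio wanders, although every cell contains both sequences. Splitting the pair would then invent a partnership. Even a flat ratio would leave the question open, since unrelated bacteria can move in lockstep.

Verify the assignments against a curated oral database, then run both sequences through BLAST against whole genomes of Veillonella and its relatives. Look for exact, full-length matches at different loci within one assembly.

If you find them, merge the pair and mention that several strains may contribute. Compare your read ratio with that genome's copy ratio, and look for mornings when either variant is plentiful without the other. A reference only shows that sharing is possible.

If you find none, call the pair unresolved and give both totals. Draft assemblies often collapse rRNA copies, and your donor's strain may be unsequenced. Should the chapter depend on this association, sequence isolates from the donor.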